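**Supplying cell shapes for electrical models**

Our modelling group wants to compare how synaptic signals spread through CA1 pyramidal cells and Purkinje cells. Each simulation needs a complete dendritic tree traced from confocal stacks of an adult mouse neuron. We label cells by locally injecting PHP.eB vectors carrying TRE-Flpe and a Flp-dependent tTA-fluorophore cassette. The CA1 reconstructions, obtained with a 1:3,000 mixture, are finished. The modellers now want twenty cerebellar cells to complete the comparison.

1. Reset the driver:amplifier ratio to about 1:30 for Purkinje cells. Their feedback loop needs far more driver to start, so the CA1 mixture may yield nothing to model.
2. Keep the amplifier at about 60% of the volume, because activation falls nonlinearly as genomes per cell decrease.
3. Pilot 1:10, 1:30 and 1:100, altering only the driver, because the cerebellar starting value has little evidence behind it.
4. After three weeks, adopt the ratio giving bright, separable trees. Branches borrowed from an overlapping neighbour would distort the simulated signal spread.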